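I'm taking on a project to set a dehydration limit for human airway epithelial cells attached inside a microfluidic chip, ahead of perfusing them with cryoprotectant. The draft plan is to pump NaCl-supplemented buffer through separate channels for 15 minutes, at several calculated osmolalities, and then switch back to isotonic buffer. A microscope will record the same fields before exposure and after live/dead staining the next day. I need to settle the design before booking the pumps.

Changing to a chip doesn't remove my reliance on one solute. Adherent bovine pulmonary artery endothelial cells are left with fewer viable cells by 15 minutes of sucrose than by NaCl at equal calculated osmolality. Results aren't uniform among labs, and whether this carries over to perfused airway cells is unsettled. If it does, salt channels alone would make shrinkage look too safe.

I'll give sucrose and NaCl their own replicate channels, at my intended limit and one higher level, with solutions matched by osmometer. Isotonic controls will get the same flow and switches. I'll also image around each exchange, because cells swept downstream never show up as dead. My yield will be live cells at 24 hours divided by the starting count, relative to that ratio in controls.

If yields match, I'll use one solute over that range and keep measuring osmolality. If they differ with detachment, I'll try slower flow. For a lasting gap, I'll extend both series from 500 to 4000 mOsm/kg in steps of 500, set the limit from the harsher one, and confirm it with the full cryoprotectant perfusion.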